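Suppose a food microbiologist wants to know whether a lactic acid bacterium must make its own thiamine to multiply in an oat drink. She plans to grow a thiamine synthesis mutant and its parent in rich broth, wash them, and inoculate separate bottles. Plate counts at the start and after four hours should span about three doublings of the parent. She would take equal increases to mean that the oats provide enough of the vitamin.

Let each washed cell start with an amount Q of cofactor and need at least q to divide normally. With no synthesis, uptake or breakdown, each division halves the store, leaving Q/2^n after n doublings. Normal growth can then last for about

n = log2(Q/q) doublings.

An eightfold surplus would cover her entire experiment even if the oats supplied nothing. Such carryover probably explains why Listeria menaquinone mutants multiply normally for hours in macrophages after rich broth but poorly after limitation. For thiamine in this organism, the effect needs testing.

The equation suggests bringing Q close to q, so she should pregrow both strains in defined medium at a thiamine dose that restricts the mutant's yield. Changing medium could itself matter, so she also needs ample-thiamine and rich-broth cultures. Limitation could injure cells, so each culture goes, at equal viable counts, into bottles with and without added thiamine.

Failure after ample thiamine, or failure of rescue, calls for examining the medium, starvation damage, delivery or a missing intermediate. Normal growth after limitation supports her reading. If only the limited mutant lags and thiamine rescues it, she should report a synthesis requirement that depends on prior supply.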